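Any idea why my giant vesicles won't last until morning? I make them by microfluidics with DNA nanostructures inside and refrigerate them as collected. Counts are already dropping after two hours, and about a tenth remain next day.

My first suspect is what you collect along with them. Assuming a double emulsion method, the raw output contains solvent droplets and surfactant, and leftover octanol or oil can keep destabilising membranes in the tube. Let the solvent pockets detach and float for 15 to 30 minutes at room temperature, then move the vesicles into fresh, matched solution with a wide-bore tip. Having 100 to 200 mM sucrose inside and equivalent glucose outside makes them sink, which simplifies this.

Next comes osmotic mismatch. The DNA contributes little itself, but its buffer, magnesium and any PEG left from purification all count. Measure the complete inner and outer solutions and match them within about 10 to 20 mOsm, erring slightly higher outside. Match any glycerol separately, since it crosses membranes, and seal the tube against evaporation.

They may also be bursting on the container, particularly with magnesium present. Block tubes and slides with 1 to 2 mg/mL BSA for 30 minutes, then rinse. Refrigeration can add losses if your lipids pass through a phase transition, although DOPC stays fluid. Finally, magnesium can bind DNA to PC membranes, and cholesterol-tagged structures can damage them.

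To separate these in one night, split a batch into blocked tubes, washed and unwashed, each at 4 °C and room temperature. Add one unblocked tube and a batch with folding buffer but no DNA. Count at zero, two hours and morning, and adopt whichever change helps. If only the DNA-free vesicles last, reduce the DNA or cholesterol loading, or lower magnesium as far as the structures tolerate. If everything dies, recheck osmolarity and try fresh lipid with 20 to 30 mol% cholesterol or 2 to 5 mol% PEG-lipid.

Before any of that, look at the top and bottom of yesterday's tube. Giant vesicles settle or float within hours, so some of your missing ones may be intact. Mix by slow inversion before every count.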